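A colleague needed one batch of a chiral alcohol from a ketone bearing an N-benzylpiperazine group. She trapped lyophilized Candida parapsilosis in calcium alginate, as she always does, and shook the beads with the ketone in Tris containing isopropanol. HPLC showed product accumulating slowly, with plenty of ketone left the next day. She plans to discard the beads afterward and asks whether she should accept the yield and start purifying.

Before settling, she should try beads gelled with zinc. The gelling ion affects catalysis, and fresh zinc beads of this yeast can take slow ketones substantially further, even those bearing amines. Zinc sounds toxic, but the yeast's carbonyl reductase is a zinc enzyme that also regenerates NADH from isopropanol, so viability may matter little. Calcium's advantage is durability over repeated reuse, which she does not need.

She should dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool it, and stir for an hour with 4 g dried cells in 20 mL water. Half is dripped into chilled 2% w/v zinc chloride and half into equivalent calcium chloride. The 1.5–2 mm beads cure for 12 hours and get three washes in 50 mM Tris, pH 7.5. She should shake them at 0.3 g/mL and 30 °C in 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol.

The evidence is limited and the explanation untested, so she should compare conversion at 2, 4, 8 and 24 hours and confirm enantiomeric excess.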